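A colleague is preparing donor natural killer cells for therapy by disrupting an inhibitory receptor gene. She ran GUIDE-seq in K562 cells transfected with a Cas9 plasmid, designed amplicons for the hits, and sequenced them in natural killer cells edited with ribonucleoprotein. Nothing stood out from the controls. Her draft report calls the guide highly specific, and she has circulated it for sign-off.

Add computationally predicted sites and sequence them in the natural killer cells before signing off. Prolonged plasmid expression usually increases off-target editing, but that does not make the K562 list complete. Rare breaks can escape tagging, and susceptibility can shift with cell type and delivery. Her negative results are compatible with measurable editing at sites she never amplified.

She should run COSMID or a similar tool, permitting three or fewer mismatches within the PAM-proximal 19 bases, and merge the output with her hits. No candidate should be dropped for being negative in K562. She should then deep-sequence the merged set in cells edited exactly as for treatment, set each site's background from matched controls, and repeat faint positives in other donors. If editing appears, she can try high-fidelity Cas9, rechecking those sites, knockout efficiency and viability.

Evidence on how commonly such misses occur is thin, so her own panel must decide the matter for this guide. Meanwhile, the report should say only that the tested sites lacked indels above a stated detection limit, and that other sites could be edited.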